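Glance at a mouse lymph node on the wrong day, and you'll decide that regulatory T cells encourage the response they actually suppress. You can find more responding cells when the regulators are present, probably because they are being held in the node while those in control animals have moved on.

You can be fooled in the developing brain, too. Sister astrocytes lying side by side look newly divided, yet such pairs stay common when division has almost ended. They separate more slowly with age, and some probably never part. Both counts depend on coming and going, and we have read them as though only one were happening.

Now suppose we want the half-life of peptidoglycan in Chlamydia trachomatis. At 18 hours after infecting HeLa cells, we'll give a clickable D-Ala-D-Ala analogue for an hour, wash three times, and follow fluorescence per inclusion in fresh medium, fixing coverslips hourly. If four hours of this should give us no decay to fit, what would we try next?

Again we're asking a level to tell us about one flow, when an opposing flow could hold it steady. The wall is our lymph node, and probe molecules are the cells passing through. In my two examples we overlooked departures. Here we've assumed that washing ends arrivals. If it doesn't, we'll call a short-lived wall stable, so arrivals are what we must control.

And Chlamydia does go on incorporating retained probe after a wash. Even excess unlabelled D-Ala-D-Ala barely interferes. So chase with 125 µM MP265, which reversibly stops incorporation by inhibiting the protein MreB, having first confirmed that it prevents labelling. Run vehicle alongside, and fix at 0, 5, 15, 30, 45 and 60 minutes. Expect most of the signal to go within half an hour, and report the half-life as measured during synthesis arrest. Then, in spare wells, remove the drug after an hour and allow 30 and 60 minutes in probe-free medium. If the label comes back, you have exposed the reservoir.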